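A calcium wave can spread through cultured neurons from the spot where a recording pipette seals. The cells it reaches become more excitable for minutes, and measurements taken straight away make them seem livelier than they naturally are.

Similarly, tissue digested in the cold for RNA sequencing goes on making stress transcripts in response to the digestion. These are easily counted as part of its original expression. Each procedure leaves a mark that is mistaken for a property of the cells.

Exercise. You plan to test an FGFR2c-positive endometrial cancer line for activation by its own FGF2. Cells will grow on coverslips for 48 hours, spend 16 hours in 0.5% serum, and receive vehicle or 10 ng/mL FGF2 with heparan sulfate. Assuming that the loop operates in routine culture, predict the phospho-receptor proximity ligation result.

Solution. Serum reduction corresponds to sealing or digestion, and basal phosphorylation is the supposedly natural property. Those examples add activity, but the particular finding in endometrial cells is a loss: starvation can suppress their FGF2. Vehicle wells may thus be dim and stimulated wells bright, falsely suggesting a working receptor with no loop.

The outcome isn't certain, because findings are mixed and FGF signalling outlasts starvation in some cell types. Check by testing primarily in fresh 10% serum, with the starved arm in parallel. In both, stain vehicle wells for FGF2 and include a 30-minute treatment with 300 nM infigratinib to confirm FGFR dependence. Believe a starved negative only when ligand staining is maintained.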